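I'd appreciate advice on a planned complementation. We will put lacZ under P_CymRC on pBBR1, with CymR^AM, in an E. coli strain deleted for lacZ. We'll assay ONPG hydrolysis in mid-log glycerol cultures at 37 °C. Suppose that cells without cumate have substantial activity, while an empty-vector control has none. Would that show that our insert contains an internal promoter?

It would depend on an engineered repressor being fully shut when left alone. Variants that react to smaller amounts of inducer can let more expression through in its absence, even with their DNA-binding region untouched.

In your plasmid, such escape from CymR^AM would look just like an extra promoter. The empty vector can't separate the two, because it has no enzyme to express, and you might recode a blameless insert.

On pBBR1 in E. coli, the S110G and A171V substitutions themselves raise basal expression and narrow the cumate response. Change both back, to serine 110 and alanine 171, leaving P_CymRC and the codon-optimized repressor gene in place. This is the tightest circuit tested. Assay the two versions together without cumate. A drop would implicate the repressor, while some remaining activity is expected even from the reverted circuit and would not establish an internal promoter.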